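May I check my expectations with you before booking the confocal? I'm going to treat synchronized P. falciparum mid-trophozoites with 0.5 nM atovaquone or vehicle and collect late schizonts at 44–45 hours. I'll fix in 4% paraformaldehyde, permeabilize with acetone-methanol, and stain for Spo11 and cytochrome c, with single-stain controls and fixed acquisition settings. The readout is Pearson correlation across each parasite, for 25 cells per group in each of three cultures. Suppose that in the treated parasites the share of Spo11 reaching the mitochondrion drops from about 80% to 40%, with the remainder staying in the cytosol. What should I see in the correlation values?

Let me start with what Pearson measures, which is how closely the two channels rise and fall together from pixel to pixel. In your controls, most Spo11 sits in the small volume marked by cytochrome c, so the bright pixels coincide and the correlation should be high.

After treatment, the mitochondrial share halves and the cytosolic share triples. If the mitochondrion occupies roughly a tenth of the parasite, Spo11 goes from about 36 times as concentrated there as elsewhere to about six times, before optical blurring. So the mitochondrion will still stand out. A perfectly even cytosolic haze would barely affect Pearson, but a schizont is packed with nuclei and a food vacuole, so the displaced protein will be patchy. That adds variation that cytochrome c doesn't share, just as the shared signal weakens.

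Could atovaquone simply lower the amount of either protein and give the same appearance? Pearson is unchanged when a channel is scaled up or down, so dimming matters only once the signal gets close to noise or nonspecific staining. That would take a substantial loss from a clearly stained mitochondrion, which I wouldn't expect at this partially inhibitory dose, and it would be obvious with your fixed settings. It would also push the values in the same direction as the redistribution you are supposing, so it doesn't alter the prediction.

The coefficient isn't a percentage imported, so I wouldn't expect it to halve just because the share does. Cells will overlap between groups, and your comparison should use the three pairs of culture means.

You should see a lower but still clearly positive correlation in the treated parasites. As a rough illustration, it might fall from around 0.8 to around 0.5 or 0.6, with the same direction of change in all three cultures.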